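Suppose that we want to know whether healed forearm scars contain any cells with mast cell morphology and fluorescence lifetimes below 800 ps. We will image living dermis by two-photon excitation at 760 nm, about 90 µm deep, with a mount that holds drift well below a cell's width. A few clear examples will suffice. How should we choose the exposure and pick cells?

Movement is the obvious concern, but the mount takes care of it. A subtler one is that picking conspicuous objects can exclude a whole faint class, which misleads whenever the answer depends on that class.

Such losses are likely here. Living dermis reverses the order seen in unsensitized cultures, making short-lifetime cells about 2.5 to 2.7 times brighter than long-lifetime ones. A census would therefore need exposure and threshold set for the long-lifetime group. Our question, however, is only whether the bright group occurs, and overlooked long-lifetime cells cannot change that.

Use ordinary frames of about seven seconds, first confirming that the 40–50 mW used in unscarred skin is safe for these scars, and pick the bright spots. Fit two exponentials, and accept granular cells about 10 µm across whose mean lifetime is below 800 ps.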